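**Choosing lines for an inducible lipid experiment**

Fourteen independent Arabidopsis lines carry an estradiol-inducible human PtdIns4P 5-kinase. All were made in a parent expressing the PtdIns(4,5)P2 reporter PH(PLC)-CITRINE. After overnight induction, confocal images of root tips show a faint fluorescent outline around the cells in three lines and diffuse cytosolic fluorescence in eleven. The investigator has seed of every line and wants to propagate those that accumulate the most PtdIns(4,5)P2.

All fourteen lines remain candidates. In Arabidopsis roots, PH(PLC) can stay cytosolic despite massive PtdIns(4,5)P2 accumulation, so selecting by recruitment may eliminate the strongest producers. Competition from endogenous proteins and rapid lipid turnover are possible, unproven explanations.

Selection should rest on direct lipid measurement:

1. Prepare induced and mock samples of every line and the parent, with at least three replicates of three six-day-old seedlings.
2. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours.
3. Extract the lipids, separate them by thin-layer chromatography, and quantify by phosphorimaging.
4. Divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid. Calculate induced/mock fold changes for both fractions and for PtdInsP2/PtdInsP.

Retain lines with parent-like mock levels whose PtdInsP2 and ratio rise reproducibly beyond the parent's response. Twofold is an unvalidated starting cutoff, to be adjusted to replicate scatter.

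Loss of the PtdIns4P sensor PH(FAPP1) from the plasma membrane supports kinase activity but does not quantify the product. Standard chromatography leaves isomers unresolved, and whole-seedling extracts dilute tissue-specific changes.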